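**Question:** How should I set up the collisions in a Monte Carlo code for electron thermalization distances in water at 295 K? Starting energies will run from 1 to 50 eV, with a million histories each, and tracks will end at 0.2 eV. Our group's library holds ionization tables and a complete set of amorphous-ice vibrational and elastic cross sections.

**Best answer:** Sampling noise is the usual worry, but a million histories will make it negligible for mean distances.

Notice, though, that your handiest data describe a different state of matter from your target. A coefficient extracted from an experiment depends on both the specimen and the model used to extract it, and may not survive a change in either.

Your elastic table decides how quickly an electron forgets its heading. The ice values, even correctly treated as isotropic momentum-transfer cross sections, can turn it too slowly, so you would overstate distances, especially below 20 eV. Nobody knows whether the phase or the one-dimensional analysis of ice backscattering is responsible, and no single multiplier repairs every energy.

Keep ice for vibrational losses, but take elastic mean free paths and their matching angular distributions from liquid-microjet data and ab initio calculations. Convert with σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. Sample θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly. Since other groups report mixed results, check your output against both photoinjection distances below 2.5 eV and the 7–8 nm root-mean-square radiolysis separation at 8–14 eV.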